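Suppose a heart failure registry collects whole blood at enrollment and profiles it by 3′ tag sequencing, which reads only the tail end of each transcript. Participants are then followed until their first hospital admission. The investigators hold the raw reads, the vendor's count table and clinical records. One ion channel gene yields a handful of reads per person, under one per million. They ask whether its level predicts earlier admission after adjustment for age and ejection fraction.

The customary analysis fits one Cox model to the vendor's table, which wrongly treats the gene's values as independent of the software that produced them. A tag counts only if the pipeline assigns it to the gene, so moving an annotated 3′ end can add or remove much of a small total.

Write a participant's log expression under pipelines A and B, ignoring scale and offset, as

xA = s + eA and xB = s + eB,

where s is everything shared and each e is specific to one pipeline. If these terms are independent and both e terms have variance v, the correlation is

r = Var(s)/[Var(s) + v].

With few reads, v can plausibly rival Var(s), bringing r to one half. After standardization, Var(zA − zB) = 2(1 − r), which then equals 1. The two values for a person thus differ by about as much as people differ from the average, so their associations with admission need not match. The procedure follows from this.

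1. One table cannot reveal v, so reprocess the reads with another pipeline suited to tag data, and log each set of normalized counts once.
2. Two answers invite selection, so fix the primary pipeline before viewing admissions.
3. Different samples would confound the comparison, so use only libraries present in both.
4. Estimate r by Pearson correlation. Add Spearman correlation and the fraction sharing a side of the median, whose chance level is one half. No pseudocount changes these last two.
5. Real pipelines differ in scale, so set z = (x − mean)/SD for each among the matched participants.
6. Fit h(t) = h0(t) exp(βz + γ₁·age + γ₂·ejection fraction) twice, with the same participants and any stratification applied equally.
7. State both values of exp(β), their intervals, the agreement and the pipeline versions.

Concordant estimates indicate robustness to these two pipelines. Discordant conclusions leave the primary estimate in place, marked as processing-sensitive. Neither outcome is replication. The model is idealized and direct evidence is scant, so let step 4 establish how large the disagreement really is.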